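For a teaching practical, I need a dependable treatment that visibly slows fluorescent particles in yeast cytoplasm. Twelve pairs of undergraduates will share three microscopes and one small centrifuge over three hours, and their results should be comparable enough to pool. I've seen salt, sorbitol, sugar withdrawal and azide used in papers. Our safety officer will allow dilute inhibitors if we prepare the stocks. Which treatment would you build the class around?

I'd build it around 1 M sorbitol. It crowds the cytoplasm within about a minute and needs no spins, so nobody queues for the centrifuge.

- Supply one log-phase culture and one batch of 2 M sorbitol in growth medium. Students mix these 1:1, using plain medium for the control.
- Have each pair treat only when their microscope is free and image 2 to 10 minutes later, because cells adapt by making glycerol.
- Book 25 minute slots with identical acquisition settings, and pool each pair's treated to control ratio.

Rehearse once, raising the dose if slowing is subtle, and save those movies as a backup. Salt at 0.5 to 0.6 M is a good substitute, though it adds ionic stress. Sugar withdrawal needs washes and azide depends on pH, so both pool less well.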